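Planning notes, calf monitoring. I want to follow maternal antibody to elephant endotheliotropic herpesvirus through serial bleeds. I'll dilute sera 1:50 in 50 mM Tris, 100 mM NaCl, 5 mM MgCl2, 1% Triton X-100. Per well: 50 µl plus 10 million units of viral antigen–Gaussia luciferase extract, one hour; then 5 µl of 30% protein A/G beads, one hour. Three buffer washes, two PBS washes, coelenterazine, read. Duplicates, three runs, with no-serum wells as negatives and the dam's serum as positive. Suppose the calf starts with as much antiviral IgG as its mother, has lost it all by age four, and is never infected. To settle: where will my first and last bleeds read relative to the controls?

Light in this assay comes from tagged antigen held on the beads by IgG, so equal amounts of comparable antiviral antibody should give similar readings. The calf's starting antibody is the dam's own, and her positive signal confirms that protein A/G captures it.

One possible distortion is bead capacity, since all IgG competes for binding. Each well receives 1 µl of serum, containing roughly 10 to 20 µg of IgG, and 1.5 µl of settled beads, which typically bind a few tens of micrograms. Capacity is therefore about adequate. Even mild saturation would separate calf from dam substantially only if their total IgG differed greatly.

Another is that no-serum wells omit any nonspecific binding contributed by serum. The four-year-old will have plenty of its own unrelated IgG, which could retain a little fusion protein. However, the 1:50 dilution, 1% Triton and five washes should keep this small. To mimic persisting maternal antibody, it would have to make up a meaningful part of a positive signal that is usually orders of magnitude above the blank. A rough one- to threefold blank reading is more plausible.

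The first bleed should therefore read about level with the dam's serum, far above the no-serum wells, and the last should read at or slightly above the no-serum wells. Intermediate bleeds should fall towards that floor, possibly after an early plateau if antibody initially exceeds the available antigen. A small, stable excess over the blank at the end would not indicate remaining antibody.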